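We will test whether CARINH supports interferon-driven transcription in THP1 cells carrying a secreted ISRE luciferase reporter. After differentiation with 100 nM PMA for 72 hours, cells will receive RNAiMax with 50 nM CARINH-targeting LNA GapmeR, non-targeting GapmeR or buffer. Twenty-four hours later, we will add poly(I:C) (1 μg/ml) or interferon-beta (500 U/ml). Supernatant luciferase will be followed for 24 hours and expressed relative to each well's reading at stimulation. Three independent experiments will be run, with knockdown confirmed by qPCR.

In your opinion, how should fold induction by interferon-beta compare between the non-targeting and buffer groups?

Interferon-beta binds its surface receptor and activates JAK1 and TYK2, assembling the STAT1–STAT2–IRF9 complex that drives the ISRE reporter. Secreted luciferase accumulates in the medium, and dividing by each well's starting reading largely corrects for differences in cell number. A non-targeting GapmeR has no intended RNA substrate for RNase H, so it should leave this pathway intact.

The normalization would become a problem if the control oligonucleotide triggered interferon production during the preceding day, raising the starting signal and compressing fold induction. That would require appreciable innate sensing. Short, single-stranded LNA oligonucleotides are poor ligands for cGAS, RIG-I and MDA5, standard controls avoid stimulatory CpG motifs, and 50 nM is an ordinary transfection dose. Both groups also receive PMA and RNAiMax, so background from those treatments is largely shared. There is little reason to expect a meaningful difference in baseline.

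Fold induction should therefore be about the same in the non-targeting and buffer groups. At 500 U/ml, interferon-beta should produce a clear rise within several hours and strong accumulation by 24 hours, with the two curves agreeing within experimental variation. If CARINH supports the response downstream of the receptor, the targeting GapmeR curve should fall below both.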